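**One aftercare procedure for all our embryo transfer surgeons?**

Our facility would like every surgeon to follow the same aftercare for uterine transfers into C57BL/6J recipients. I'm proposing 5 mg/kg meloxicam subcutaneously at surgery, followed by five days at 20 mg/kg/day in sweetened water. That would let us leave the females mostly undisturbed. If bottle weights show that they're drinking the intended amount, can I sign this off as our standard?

**Best answer**

I wouldn't, especially for an all-female group. Five days of that water causes patchy stomach and small intestinal inflammation in healthy C57BL/6J mice, and females are the ones most likely to become sick. Expect roughly a quarter to shed 10–20% of their body weight and about a tenth to reach humane endpoints with peritonitis and severe intestinal damage, fluids notwithstanding. How well newly operated recipients tolerate it is unsettled.

You also won't get constant exposure. Plasma levels look fine in the morning but are under the estimated therapeutic range, about 400–900 ng/mL, toward the end of the light period. Those are dog and cat figures, so the dip may or may not mean renewed pain.

Here is what I'd arrange with your vet.

1. Try carprofen water in a small group first, since it gives more consistent levels.
2. Take a starting weight and reweigh each female daily. This handling is worth the disturbance.
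3. From the second day, assay plasma in a few females at the end of the night and the end of the day.
4. Treat low evening results or substantial weight loss as grounds to change the regimen, whatever lies behind them.
5. Look for hunching, abdominal pressing and grimacing, and give rescue analgesia when they indicate pain. Carprofen's edge in blood levels isn't yet a proven edge in comfort.
6. Have the pilot animals' guts examined, because the scale can miss injury. Track pregnancy outcomes too.

Your initial injection keeps levels in or above the estimated range for up to six hours, with briefly weaker grip and some weight loss. It can fail to control laparotomy pain, so have the vet plan additional surgical analgesia and avoid overlapping NSAIDs. Don't just keep injecting, either. Repeated doses of 10–20 mg/kg can cause stomach ulcers or death, and lower ones haven't been validated for safe, round-the-clock cover.

Leave this draft unsigned, and build the standard around carprofen once it passes those checks.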